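# Comparing bubble sizes under steady and oscillatory flow

In a sealed cell of viscous liquid, steady gas flow through a porous diffuser can give bubbles about a third smaller in mean diameter after oscillatory flow than before it. Taking the steady baseline after oscillation, as when alternating modes or conditioning with the oscillator, can therefore shrink the measured difference in diameter between modes by half or more. Whenever a treatment may leave the apparatus or liquid changed, later readings cannot be assumed to be untreated controls.

One possible explanation is that reverse pulses draw liquid into the pores, wetting and narrowing them. Alternatively, the diffuser may wet gradually regardless of oscillation, or leftover fine bubbles may lower the mean.

The effect occurs across imidazolium ionic liquids with sintered alumina of 20 µm pore size. Neither its presence nor its size should be assumed in open tanks or water-like liquids. With any similar setup, take baselines first, since this costs little. The following is a workable procedure.

1. Start with a clean, dry diffuser, and keep oscillation away from it during setup.
2. Run steady flow until bubble size stabilizes, then record every baseline.
3. Switch to oscillation, match the gas flow at the cell outlet, and record. Calculate the reduction against the initial baseline.
4. Return to steady flow at the same outlet rate. Report this as a third condition, noting the time since switching.
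5. Before repeating, drain, clean and completely dry the system, then confirm that the original baseline returns.

Do not rely on a fixed wait. Recovery time isn't established: the effect may fade in about half an hour or persist until cleaning or drying.

If you need to interleave modes, or your conclusion depends on excluding drift, check first. Run a clean, dry diffuser steadily for the experiment's planned duration, letting any drift level off. Oscillate, resume steady flow, and size newly detached bubbles for an hour. If these match the baseline while bulk bubbles remain small, just let the liquid clear.

Randomizing order is right when every run uses a fresh diffuser and fresh liquid. Conditioning with the oscillator is right when you report only continuous oscillatory performance. Steady flow after oscillation is the right comparator for a process that will cycle the oscillator on and off.

Otherwise, interleave modes only if bubble size demonstrably returns to baseline, and allow that delay each time. If it stays low, or you haven't checked, take baselines first and clean and dry between runs.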